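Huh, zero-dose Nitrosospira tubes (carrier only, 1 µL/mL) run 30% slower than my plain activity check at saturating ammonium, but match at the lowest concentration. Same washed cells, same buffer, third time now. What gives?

My bet is the carrier, especially if it's DMSO. Oxygen supply is next, if those tubes are capped, fuller or shaken less than the plain check.

1. At 1 µL/mL (0.1%) you have about 14 mM DMSO or 17 mM ethanol. That much DMSO can lower apparent Vmax and Km together in Nitrosospira, even when growth looks normal. At low ammonium the rate depends on Vmax/Km, so only the plateau drops. Simple competition would hurt most at low ammonium. The effect varies between strains and labs, so confirm it in yours. Try a fresh bottle, and drop to 0.1 to 0.2 µL/mL with stronger stocks, checking that level too.

2. Oxygen or pH may be limiting the fastest tubes. Air-saturated buffer only holds enough oxygen to make about 160 µM nitrite, and the acid produced lowers free ammonia. Either makes the time course start normally and then bend. Use more headspace, better shaking or half the cells, and take early rates.

3. The timing may differ. If the dosing tubes get a preincubation without ammonium, or always go last, the cells may be slower to reach full speed. Give both sets the same wait.

One run should separate these. Set up both the dosing tubes and your plain format with and without carrier, in triplicate at saturating ammonium, and start them together. Add a set of carrier tubes with half the cells, take four or five nitrite readings, and check the final pH. Put carrier in a few nitrite standards too, to exclude interference.

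If the loss follows the carrier in both formats, it's the solvent. If it follows the tube and the rate per cell recovers with fewer cells, it's oxygen or pH. If the gap disappears, it was timing.

Should you be unable to use less solvent, dissolve compounds directly in buffer, or evaporate nonvolatile ones onto the glass from a volatile solvent and check they redissolve. Fix this before fitting inhibition constants. Keep any remaining carrier equal across doses, and take uninhibited Km and Vmax from solvent-free curves.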